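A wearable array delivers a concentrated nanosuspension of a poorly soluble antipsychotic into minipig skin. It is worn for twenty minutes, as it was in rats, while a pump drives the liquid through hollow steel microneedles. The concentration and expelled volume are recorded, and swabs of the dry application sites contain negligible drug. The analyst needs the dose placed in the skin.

Deposited mass equals the mass leaving the device minus surface losses. With solid, drug-rich dissolving tips, transfer depends on hydration and separation, which can take days in living minipigs and makes rat timings unreliable. Here a pump transfers liquid through steel, so nothing has to dissolve before removal.

The mass leaving is therefore concentration C times expelled volume V. Subtracting the swabbed mass W gives dose = C × V − W. Since W is negligible, report C × V and keep the twenty-minute application.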